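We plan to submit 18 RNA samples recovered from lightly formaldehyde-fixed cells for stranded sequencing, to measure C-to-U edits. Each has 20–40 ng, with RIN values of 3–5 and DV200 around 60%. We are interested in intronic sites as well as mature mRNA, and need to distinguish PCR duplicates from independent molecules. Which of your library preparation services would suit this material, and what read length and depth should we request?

The service to request is low-input, stranded total RNA sequencing with random priming, rRNA depletion and unique molecular identifiers (UMIs). I can't confirm a particular facility's menu, but Takara's SMARTer Stranded Total RNA-Seq Kit v3, Pico Input Mammalian, fits well. It takes up to 10 ng, leaving enough for a repeat, and a DV200 of 60% is adequate. Avoid poly(A) selection, which loses intronic RNA and biases degraded samples towards 3′ ends.

Ask for paired-end 100 base reads and about 50 million pairs per sample, or 900 million in total. Paired-end 150 is fine if cheaper, although short inserts will waste some of it. Individual intronic or weakly edited sites may need 100 million pairs or more, so check UMI saturation before topping up. For a shortlist of sites, targeted sequencing with UMIs is better value.

Reverse the crosslinks and treat with DNase before submission, since genomic DNA mimics unedited intronic RNA. Have fragmentation shortened or omitted according to the kit's guidance, and prepare all 18 together with unique dual indexes. Confirm that true UMIs are included and retained in the delivered files, because sample indexes cannot identify duplicates.

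Include identically fixed no-enzyme controls to measure SNPs and fixation-induced C-to-T changes. If you have spare material, pilot two libraries first to check their complexity.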